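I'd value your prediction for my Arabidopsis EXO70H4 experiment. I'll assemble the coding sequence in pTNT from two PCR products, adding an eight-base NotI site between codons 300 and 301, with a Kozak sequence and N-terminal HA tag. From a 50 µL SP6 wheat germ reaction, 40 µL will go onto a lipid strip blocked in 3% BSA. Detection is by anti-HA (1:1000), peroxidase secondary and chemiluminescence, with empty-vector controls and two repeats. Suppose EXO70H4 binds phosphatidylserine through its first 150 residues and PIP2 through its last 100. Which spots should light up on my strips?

Let's walk along the message with the ribosome. We translate the HA tag and the first 300 codons normally, then reach GCGGCCGC. Eight bases is two codons plus two spare bases, so everything downstream is out of frame. We will add some unrelated residues and most likely meet a premature stop. The real last 100 residues, which bind PIP2, are never made. Ribosomal slippage might restore the frame occasionally, but far too rarely to give a comparable signal, and any product initiated internally would lack HA.

Our truncated protein still carries the tag and the first 150 residues. Could truncation spoil their folding? It could reduce solubility, but the break lies 150 residues beyond that region, so retained binding is the likelier outcome.

We should therefore see phosphatidylserine light up, with PIP2 staying at the empty-vector background in both repeats. That blank would reflect the construct and say nothing about full-length EXO70H4. An anti-HA blot of the remaining 10 µL should show a product of roughly 35 to 40 kDa instead of about 70 kDa. If we add one base to make a nine-base insert, such as GCGGCCGCA for three alanines, and sequence the junction, both lipids should light up.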